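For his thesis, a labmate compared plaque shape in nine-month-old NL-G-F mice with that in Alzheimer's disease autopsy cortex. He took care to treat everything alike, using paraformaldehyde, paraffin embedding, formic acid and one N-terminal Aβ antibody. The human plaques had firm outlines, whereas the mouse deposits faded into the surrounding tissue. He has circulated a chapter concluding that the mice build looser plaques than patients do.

The conclusion does not yet follow, because identical handling need not preserve two tissues equally. Human plaques tolerate this sort of treatment, but knock-in mouse plaques can look diffuse after paraformaldehyde and formic acid. With Bouin's or Davidson's fluid they look solid.

He needs new mouse tissue. After perfusing a few animals with PBS, he should immediately fix one hemisphere for a day in Bouin's (saturated aqueous picric acid, 37% formaldehyde and glacial acetic acid, 15:5:1) and the other in paraformaldehyde. Picric acid must never dry out, as it becomes explosive. Both halves should yield 6 µm paraffin sections, dewaxed and retrieved for four minutes in 98% formic acid. He should repeat his stain, add Aβ38 with Aβ42, and hold the imaging settings constant. Thioflavin S on adjacent, unretrieved sections will check the cores.

The size of the effect is unmeasured, so he must judge it from these pairs. Whatever changes with fixative cannot be called a species difference. Without new tissue, he should drop the claim and describe the looseness as possibly artefactual.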